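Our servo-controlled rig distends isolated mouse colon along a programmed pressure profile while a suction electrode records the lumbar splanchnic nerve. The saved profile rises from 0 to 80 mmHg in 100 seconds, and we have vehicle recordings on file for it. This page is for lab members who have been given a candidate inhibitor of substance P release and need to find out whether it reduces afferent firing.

Write a new profile, because the saved one recruits no detectable substance P signalling and can miss your inhibitor.

1. Add atropine and nifedipine, 10 µM each, to suppress contractions.
2. Program two reference ramps to 40 mmHg at 12 mmHg/min and check that the responses agree. Mild pressure should limit early peptide release.
3. Give separate colons vehicle, candidate or 10 µM aprepitant, and maintain treatment. This NK1 antagonist shows whether substance P contributes.
4. Ramp once from 0 to 120 mmHg over 10 minutes. Prolonged, high pressure is the essential change, exposing a peptide component worth about a third of the response.
5. Calculate 100 × (firing − resting firing) / (peak increase in the second reference ramp), which corrects for recording yield. Compare curves and their areas.
6. Check infused volume against pressure, since altered compliance could mimic inhibition.

The supporting evidence is slim and comes from constant-rate filling, and 120 mmHg exceeds physiological pressures. If aprepitant does nothing on this rig, a negative candidate result is uninformative.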